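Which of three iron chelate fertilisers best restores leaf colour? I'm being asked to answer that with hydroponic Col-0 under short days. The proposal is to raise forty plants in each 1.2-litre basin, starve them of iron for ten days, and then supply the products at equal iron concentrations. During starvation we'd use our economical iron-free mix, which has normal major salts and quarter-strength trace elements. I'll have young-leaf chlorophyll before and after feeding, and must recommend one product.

A recovery test needs plants with plenty of colour to regain. If they start out fairly green, a good product and a mediocre one may both bring them back to normal, and I could wrongly call the two equivalent.

Two parts of this proposal work against me. Forty plants in a basin get only 30 ml each, and crowding blunts iron chlorosis. The economical mix also cuts manganese and zinc together. Their build-up is one cause of the yellowing, so quartering both will relieve it. Fixing the recipe alone isn't enough to rely on, as crowding might act through something else, such as shading. I'll change both things.

1. I'll plant six per basin. That gives 200 ml each, within the 100–400 ml I want.
2. I'll allocate several basins to each product, several to remain starved and several to receive iron throughout. Each basin is one replicate.
3. All will spend three weeks in Hoagland solution with 25 µM Fe(III)-EDTA, at 23°C with eight hours of light at 200 µmol/m²/s.
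4. For the ten-day starvation, I'll make Hoagland lacking only iron, with full manganese, zinc and sulphate. Every basin gets the same renewal dates.
5. For the baseline, I'll take five 0.35 cm discs from the youngest leaves in each basin. Sampled plants stay in place so that volume per plant doesn't change.
6. I'll shake the discs in 1 ml of pure acetone in the dark and read the absorbances. The sum 7.05 × A661.6 + 18.09 × A644.8 gives µg/ml, which I multiply by 1 ml and divide by 0.48 cm² of leaf.
7. I'll add the products at equal iron concentrations and, after one fixed interval, sample previously unpunched plants in the same way.

I'll recommend the product that gives the largest chlorophyll gain over the still-starved basins, using the continuously fed ones to judge how complete the recovery is.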